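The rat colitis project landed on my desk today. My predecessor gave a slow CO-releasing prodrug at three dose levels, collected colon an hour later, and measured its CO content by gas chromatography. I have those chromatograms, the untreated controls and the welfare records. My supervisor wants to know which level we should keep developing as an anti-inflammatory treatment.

Above all, I need to compare disease severity at each dose against its matched CO-depleted product. I will define a worthwhile improvement in blinded histology scores beforehand, then keep the lowest tolerated dose that achieves it with a confidence interval excluding no benefit.

The chromatograms cannot make this choice. They include the CO that tissue naturally contains, whose variation can swamp a brief therapeutic addition. I do not know how well colon CO follows benefit in rats, so it stays descriptive unless I can show that the two move together.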